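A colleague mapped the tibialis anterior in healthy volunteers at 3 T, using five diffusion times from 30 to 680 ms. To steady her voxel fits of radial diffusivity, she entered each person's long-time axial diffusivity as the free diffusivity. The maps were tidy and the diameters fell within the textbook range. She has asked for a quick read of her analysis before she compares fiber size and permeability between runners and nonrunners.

I would refit before comparing anyone. In healthy legs, the barrier model's free diffusivity D0 tends to lie about a tenth below axial diffusivity. Her setting therefore probably exaggerates restriction, pulling diameters down and permeability up. Textbook agreement offers little comfort, as randomly chosen parameters mostly yield 25–100 µm anyway.

She should average each volunteer's radial data across the muscle and fit D0, membrane time τ and density ζ without constraints. Dividing D0 by mean axial diffusivity above 50 ms gives a ratio, probably near 0.9, although that value lacks histological support. Her cohort's ratio times each person's axial mean becomes the new D0.

Next she should limit τ around the regional results, roughly 350–750 ms. This alone would leave most of the diameter error. Each voxel then gets the median best match across 100 random, noise-matched dictionaries of 1,000 curves, with ζ spanning 0.1–3.

Finally, she should vary D0 by ±10%. Crowding at τ's floor suggests D0 remains too high. I would drop the permeability comparison, because a D0 of 1.6 µm²/ms with those limits permits only 23–34 µm/s.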